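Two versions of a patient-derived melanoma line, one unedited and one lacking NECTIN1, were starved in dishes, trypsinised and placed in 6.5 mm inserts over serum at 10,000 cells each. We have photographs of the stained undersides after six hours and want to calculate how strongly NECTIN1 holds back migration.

Let free cells cross with probability p, and let NECTIN1 junctions reduce that by a proportion r. If a fraction c of controls has junctions, then:

Knockout/control = p/[p(1 − cr)] = 1/(1 − cr).

Fresh trypsinisation and sparse plating each drive c towards zero, so your ratio can approach one however large r is. Revealing r requires raising c before migration starts. Repeat with 40,000 cells per insert, starve them there for 12 hours with serum-free medium on both sides, confirm α-catenin at control cell borders on a spare, and only then transfer over serum.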